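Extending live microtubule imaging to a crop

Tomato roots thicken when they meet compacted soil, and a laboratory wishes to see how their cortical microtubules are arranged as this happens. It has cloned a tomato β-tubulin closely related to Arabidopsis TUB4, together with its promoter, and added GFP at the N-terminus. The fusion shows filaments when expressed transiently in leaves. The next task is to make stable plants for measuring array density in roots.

Before committing to transformation, build a second version with alanine at the position matching Thr166 of Arabidopsis TUB4. Success in leaves does not predict success in roots. In Arabidopsis, native-promoter GFP-TUB4 marks shoot microtubules yet stays soluble in root cells, while its T166A form labels roots strongly with no reported growth defects. Additional wild-type lines are unlikely to solve that problem, and 35S overexpression compromises seedlings.

Thr166 is widely conserved, but the benefit in other species and isotypes still needs testing. Align the two proteins, confirm that the threonine is present and change that residue alone. Transform both versions and examine the relevant root cells in roughly ten lines of each.

For each cell, divide the number of filaments crossing a drawn line by the line's length. Use tubulin antibodies to confirm the filaments and to learn whether diffuse cells contain unlabelled arrays. Adopt whichever version labels clearly while leaving root elongation, skewing and cell files like those of untransformed tomato. Work on dynamics or tubulin phosphorylation also requires a separate marker.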